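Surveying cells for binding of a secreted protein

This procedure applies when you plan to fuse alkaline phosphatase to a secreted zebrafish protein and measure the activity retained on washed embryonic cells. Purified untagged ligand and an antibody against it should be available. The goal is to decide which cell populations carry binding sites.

1. Build fusions at both ends, because tags can disrupt binding. On neuroblastoma cells, N-terminal APEX2 can abolish monomeric Tau's binding although distant from its heparin-binding repeats, while C-terminal APEX2 permits it. Your ligand's better end may differ.
2. Incubate cells cold with matched doses of each fusion, untagged ligand or free phosphatase, since low activity alone could mean an inactive probe.
3. Wash cold and blot beside inputs and untreated cells to compare retention.
4. Survey only with a fusion that binds like untagged ligand and above free phosphatase.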